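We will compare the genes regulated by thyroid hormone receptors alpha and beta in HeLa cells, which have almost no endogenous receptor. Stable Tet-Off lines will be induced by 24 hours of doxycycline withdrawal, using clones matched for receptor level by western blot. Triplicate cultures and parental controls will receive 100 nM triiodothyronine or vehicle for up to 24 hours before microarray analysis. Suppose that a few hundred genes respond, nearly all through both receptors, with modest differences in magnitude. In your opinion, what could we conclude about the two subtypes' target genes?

Serum is the first ingredient I would consider, because it carries thyroid hormone into the vehicle wells. That could compress fold changes, so use stripped serum. However, it would affect both receptors, and hundreds of responding genes would show that the baseline was far from saturated.

Doxycycline can linger on cells and plastic, delaying induction, and can itself affect mitochondrial gene expression. Your hormone and vehicle cultures share the same withdrawal, though, and the western blots confirm induction, so this is unlikely to create the overlap.

The blot matching matters more for magnitudes. Different subtype antibodies need not give equal signals for equal protein, so use a shared epitope or calibrated standards. A twofold mismatch could explain modest differences, especially if they all favour one receptor, but would hardly make distinct gene sets coincide.

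You could conclude that alpha and beta regulate largely the same genes in HeLa cells at saturating hormone, with the parental controls establishing receptor dependence. Gene-specific differences that recur across clones would indicate quantitative subtype preferences. Some later responses will be indirect, and the overlap need not be as complete in native tissues at physiological receptor and hormone levels.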